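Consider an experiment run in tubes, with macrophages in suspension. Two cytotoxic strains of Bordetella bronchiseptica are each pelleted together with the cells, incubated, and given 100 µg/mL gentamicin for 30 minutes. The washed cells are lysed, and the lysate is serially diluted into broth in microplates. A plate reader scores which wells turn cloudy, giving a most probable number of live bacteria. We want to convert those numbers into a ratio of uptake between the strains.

Any living bacterium can cloud a well. With input N, protected fraction u and external surviving fraction s, the reading approaches N(u + s). The strain ratio is therefore (u₁ + s₁)/(u₂ + s₂). Because u can be 0.0001, even s = 0.001 swamps it.

It follows that s must be undetectable. Treat N bacteria without macrophages at 0.25–2 mg/mL for 30 minutes, wash, culture everything, and take the lowest dose that reproducibly leaves nothing growing. Provisionally expect about 1 mg/mL. Preserve u by infecting without pelleting, since injured macrophages admit gentamicin.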